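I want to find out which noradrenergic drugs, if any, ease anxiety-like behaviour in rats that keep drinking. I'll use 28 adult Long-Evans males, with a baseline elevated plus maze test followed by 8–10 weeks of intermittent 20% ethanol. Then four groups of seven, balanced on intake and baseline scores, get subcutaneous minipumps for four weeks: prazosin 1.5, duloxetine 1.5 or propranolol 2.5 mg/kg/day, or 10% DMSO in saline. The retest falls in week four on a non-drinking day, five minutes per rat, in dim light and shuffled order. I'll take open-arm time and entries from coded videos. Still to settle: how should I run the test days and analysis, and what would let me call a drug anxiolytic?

Let's start with what else could move open-arm time. Prazosin or propranolol could make rats sluggish, and duloxetine could shift activity either way. To mislead us, that would have to alter exploration appreciably after three weeks of steady, modest dosing. Marked sedation is unlikely by then, and we can check using closed-arm entries and distance travelled. Expressing open entries as a percentage of all entries also helps.

We might also worry that rats avoid open arms on a second exposure. With roughly three months between tests, that carryover should be small, and the vehicle group shares it.

On test days, we'd keep the interval since ethanol removal fixed, say 24 hours, because withdrawal affects anxiety. We'd test before pump day 28, at the same circadian time, with groups spread across days, an hour of room acclimation and the maze cleaned between rats. We'd define an entry as all four paws in an arm.

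For analysis, we'd make percentage open-arm time primary, model it on treatment with baseline as a covariate, and compare each drug with vehicle using Dunnett's test. We can call a drug anxiolytic-like if it raises that measure over vehicle, percentage open entries agrees, and closed-arm entries and distance show no comparable shift. With seven per group, a null result only argues against large effects. If a drug also reduces drinking, its benefit still counts, though we couldn't say whether it acts directly or through lower intake.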